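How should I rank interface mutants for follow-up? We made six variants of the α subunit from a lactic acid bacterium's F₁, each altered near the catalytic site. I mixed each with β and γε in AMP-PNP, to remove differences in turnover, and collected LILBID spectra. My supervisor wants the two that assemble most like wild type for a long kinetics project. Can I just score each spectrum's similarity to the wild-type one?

First establish that your wild-type reference contains complete rings. With AMP-PNP, even normal subunits may get no further than α₂β₂γε. A catalytic-site substitution, such as changing the α arginine to glutamine, can give that same endpoint. A defective variant could thus earn a perfect similarity score. Results across labs are mixed, so check whether your enzyme behaves this way.

Begin by reassembling wild type in parallel with ATP, ADP, ATPγS, AMP-PNP and no nucleotide. Use a 3:3:1 ratio of α, β and γε, with nucleotide and MgCl₂ at 2 mM each, for one hour at 4 °C. Then repeat the variants in a condition that completes the wild-type ring. ADP is a sensible first choice for avoiding turnover, but include ATP, since your kinetics will use it.

For each construct, work out M(n) = M(γε) + n[M(α) + M(β)] for n = 1 to 3, counting tags. The rungs lie about 109 kDa apart. Mark charges one through five and the corresponding species that have shed ε.

Record spectra with gentle desorption in ammonium acetate that still contains nucleotide and magnesium. Lowering those for prettier peaks costs you complexes.

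Now make the decisive call: does each variant reach n = 3 with each ligand? The last pair appears sensitive to disturbances that earlier steps tolerate, so plentiful dimers are no qualification. Score an absence only when wild type with ATP shows the top rung at the same settings.

Before discarding a variant, run gel filtration, because spectra alone cannot separate fragile complexes from ones that never formed. Binding of δ provides further evidence of a finished ring.

Finally, choose among the variants that reach three pairs, and assay them beside both rebuilt and cell-assembled wild type. Reconstitution alone may cost around a hundredfold in activity or more, though incomplete assembly blurs that figure.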